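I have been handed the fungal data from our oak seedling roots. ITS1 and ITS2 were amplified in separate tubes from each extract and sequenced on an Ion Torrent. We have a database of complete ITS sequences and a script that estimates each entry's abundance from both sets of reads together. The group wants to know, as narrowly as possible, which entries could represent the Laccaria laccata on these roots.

My first thought is to run everything together once. But the script fits counts, expecting each reference to contribute equally wherever it amplifies. If Laccaria amplifies unusually well in ITS2, the surplus can be assigned to entries predicted to amplify only there. Miscalled bases can bring in close relatives too. Adding a spacer could therefore lengthen my list.

So I need three whole-community runs with matching settings: ITS1, ITS2 and both. From each, I will take every group of indistinguishable entries classified as L. laccata, share each group's frequency evenly among its members, and rescale those shares to sum to one. With these as p, exp(−Σ p ln p) gives the effective number of candidates.

I will report all three values and provisionally use the list with the lowest. If one spacer wins, I will compare Laccaria's counts between spacers and see whether the joint run's extras amplify in just one. Picking the narrowest run is not a validated rule, so I must also check its candidates against the other spacer's reads.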